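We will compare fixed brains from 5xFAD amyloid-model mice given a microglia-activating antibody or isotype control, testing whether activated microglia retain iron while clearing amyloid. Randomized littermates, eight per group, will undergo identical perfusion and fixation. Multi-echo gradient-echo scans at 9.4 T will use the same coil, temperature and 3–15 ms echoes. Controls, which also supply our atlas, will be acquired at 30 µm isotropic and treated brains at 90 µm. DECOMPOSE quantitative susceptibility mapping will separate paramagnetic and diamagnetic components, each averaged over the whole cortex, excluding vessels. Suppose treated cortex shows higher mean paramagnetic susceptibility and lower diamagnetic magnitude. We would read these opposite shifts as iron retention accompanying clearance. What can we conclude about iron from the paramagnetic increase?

I start with iron and amyloid, often together in plaques tens of micrometres across, shifting the field in opposite directions. Fixation and temperature can alter their signals, but both are matched, and vessel exclusion limits the contribution from trapped blood.

Next the field is sampled, and treated voxels have 27 times the control volume. A deposit partly resolved at 30 µm is mixed with its surroundings at 90 µm. Would cortical averaging undo that? It largely would for a linear quantity, but DECOMPOSE fits each voxel nonlinearly before averaging, so any misallocation survives.

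Simple cancellation should shrink both components, which makes the paramagnetic rise look reassuring. However, the field variation lost from the phase map does not vanish. It becomes dephasing within the voxel, and DECOMPOSE interprets that decay as susceptibility sources. Roughly, decay constrains the sum of the two magnitudes, while phase constrains their difference. Coarser voxels could therefore raise the paramagnetic estimate with no extra iron.

Extra decay alone should raise the diamagnetic magnitude too, so do opposite shifts rescue the reading? Suppose amyloid really is cleared. Net susceptibility becomes more positive, while coarser sampling inflates the sum. The fit could then return more paramagnetic and less diamagnetic material with iron unchanged, or even reduced. Resolution-dependent referencing and background removal could also move the net value. I cannot size these biases from the stated facts, and randomization cannot help when every treated brain has the larger voxels.

I can therefore conclude nothing firm about iron from this increase. Since the brains are fixed, I would rescan the controls with the identical 90 µm protocol and repeat the decomposition, keeping the 30 µm images for the atlas. If the increase persists, I would confirm it with a cortical iron assay before calling it retention.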